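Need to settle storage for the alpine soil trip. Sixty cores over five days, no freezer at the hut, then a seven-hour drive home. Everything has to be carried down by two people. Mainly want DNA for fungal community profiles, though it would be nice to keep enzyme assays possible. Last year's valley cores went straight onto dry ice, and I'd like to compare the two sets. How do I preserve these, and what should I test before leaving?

I would split each core, putting the DNA portion in preservative and keeping the enzyme portion moist and cool. That means about 3 kg of samples, plus coolers.

1. Match last year's sampling depth and homogenisation, cleaning tools between cores.
2. Shake about 0.5 g into 5 mL of DNA/RNA Shield in prefilled tubes. Take duplicates and three field blanks.
3. Bag 25 g for enzymes, since the preservative inactivates them. Aim for 4 °C using snow or a stream, pack a temperature logger, and buy ice for the drive.
4. At home, freeze the DNA tubes and assay enzymes within two days, treating activities as relative.

Before leaving, split five fresh soils, ideally including valley and organic-rich ones, between dry ice and six days of simulated trip storage. Extract duplicates with last year's kit and compare yield, amplification, enzyme activity and, if time allows, ITS profiles. Storage differences should be much smaller than differences between soils. This matters because preservation will be confounded with site. Resequence some of last year's extracts with the alpine set too.

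If the preservative gives poor yields, dry 2 to 5 g in paper envelopes over ten times as much silica gel. A charged dry shipper best matches last year's freezing, if you can manage roughly 10 kg more.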